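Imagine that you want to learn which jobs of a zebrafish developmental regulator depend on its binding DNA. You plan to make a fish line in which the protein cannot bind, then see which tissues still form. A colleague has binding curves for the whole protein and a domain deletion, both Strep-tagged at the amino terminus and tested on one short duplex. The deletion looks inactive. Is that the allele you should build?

Your fish will make untagged protein, which might bind perfectly well. A tag can cover a backup DNA contact, leaving the whole protein functional while crippling the deletion. You could then call a tissue independent of DNA binding when binding never stopped. So first remeasure both proteins with their tags removed, or at least moved to the opposite end. Use 20, 40 and 60 base pairs, because length can flip the comparison too. Treat the allele as unable to bind only if it fails everywhere, giving untagged protein the final word.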